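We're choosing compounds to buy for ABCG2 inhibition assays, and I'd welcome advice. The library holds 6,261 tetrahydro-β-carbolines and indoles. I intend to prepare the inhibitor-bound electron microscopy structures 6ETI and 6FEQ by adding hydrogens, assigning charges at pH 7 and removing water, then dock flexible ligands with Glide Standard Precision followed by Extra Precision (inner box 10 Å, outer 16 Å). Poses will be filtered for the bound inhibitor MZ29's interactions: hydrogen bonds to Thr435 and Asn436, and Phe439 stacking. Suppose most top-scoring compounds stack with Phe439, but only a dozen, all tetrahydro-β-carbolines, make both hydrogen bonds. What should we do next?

I'd first ask what each filter is telling us. Phe439 residues from the two subunits sandwich flat aromatic groups, so widespread stacking is expected in this library and discriminates little. The two hydrogen bonds do nearly all the selecting. MZ29 is a Ko143 analogue with a tetrahydro-β-carboline core, and its indole NH and ether oxygen provide those contacts. Asking for the same geometry in a pocket shaped around that chemistry naturally favours its relatives. That makes the dozen reasonable candidates, but it is weak evidence that the indoles are inactive, since chemically diverse inhibitors bind ABCG2 without reproducing both bonds.

Could the setup have rejected good compounds artificially? At roughly 3–3.6 Å resolution, side-chain orientations are uncertain, and a flipped Asn436 amide or rotated Thr435 hydroxyl could change a pass into a failure. Also, 6ETI holds two MZ29 molecules, so docking one ligand into the emptied cavity can yield poses between the two sites. These effects could reshuffle borderline compounds, but if MZ29 redocks correctly, I see little reason to distrust the dozen that pass.

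Finally, substrates occupy this same cavity, so a good pose cannot distinguish a transport blocker from a transported competitor. That matters for describing the hits, but hardly changes the purchase, because the assays can make the distinction.

I would redock MZ29, inspect the twelve poses for strain and sensible protonation, and buy those that hold up, matching the docked stereoisomers. I would add roughly six to ten diverse, high-scoring compounds, including indoles, that stack but make one or neither hydrogen bond, to learn whether the filter enriches for activity. Then I would run concentration responses for pheophorbide A or mitoxantrone accumulation in ABCG2-expressing and parental cells, with Ko143 as the positive control and compound-only fluorescence checks, since β-carbolines and their oxidation products can fluoresce. Confirmed hits should go on to ATPase and ABCB1 selectivity assays.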